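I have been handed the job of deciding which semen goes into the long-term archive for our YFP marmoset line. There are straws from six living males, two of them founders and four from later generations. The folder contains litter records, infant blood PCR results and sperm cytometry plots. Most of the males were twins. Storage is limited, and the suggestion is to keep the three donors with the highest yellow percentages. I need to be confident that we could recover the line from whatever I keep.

What I need to preserve is the gene, and these plots only show protein. Marmoset twins trade blood stem cells before birth, so the blood results may belong to siblings. A non-carrier can even have something like a third of his sperm cross a careful gate. That evidence is slim and the mechanism unproven, so I cannot rescue the ranking with a cutoff. I could end up archiving straws that will never restore the line.

First, I will mark everyone with a transgenic or untested littermate as unconfirmed.

Second, I will grow skin fibroblasts from each donor, freeze and thaw them, and reculture for at least five days to deplete blood-derived cells. Then I will run YFP PCR with a host-gene control.

Third, I need to know that depletion worked. I will process skin from females with male littermates in parallel, and their treated cultures should lack SRY.

Fourth, I will thaw a straw per donor and test sperm DNA beside known positives and negatives. This is where the decision gets made. I will bank males positive in both sperm and fibroblasts, and expect nothing from males negative in both, however bright. Weak or mismatched results need repeating on purified sperm, since semen can contain immune cells.

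Fifth, I will label confirmed donors with their expected transmission. For n inherited, unlinked, hemizygous insertions, that is 1 − 0.5^n. The founders may be mosaic and need test breeding. A dim founder can still transmit, so I will not discard one for his score.

Sixth, I will check those expectations by genotyping offspring with the same fibroblast treatment.

Finally, I will assess YFP expression in the tissue our users study. An inherited construct can be silent in one tissue while sperm glow, and the extent may depend on the construct.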